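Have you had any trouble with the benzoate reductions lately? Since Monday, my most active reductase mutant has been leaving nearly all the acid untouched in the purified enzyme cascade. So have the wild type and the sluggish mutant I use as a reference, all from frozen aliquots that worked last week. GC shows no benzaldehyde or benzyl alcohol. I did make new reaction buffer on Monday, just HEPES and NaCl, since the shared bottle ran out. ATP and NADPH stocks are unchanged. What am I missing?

Your new buffer is most likely missing magnesium. Carboxylic acid reductases need it to activate the acid with ATP, and the shared bottle may well have contained MgCl2. Unless you add it separately, that would explain why all three enzymes stopped together without making any aldehyde or alcohol.

Add MgCl2 to 10 mM, or a few millimolar above the ATP concentration if you use 10 mM ATP or more. For a quick test, put wild type in Monday's buffer with about 5 mM benzoate, 1 mM ATP and 0.2 mM NADPH. Watch the absorbance at 340 nm for two minutes, then add 10 microlitres of 1 M MgCl2 per mL. If the flat trace starts falling, you have your answer. Confirm it with one full cascade by GC.

If magnesium doesn't rescue it, measure the pH of the complete reaction, which should be around 7.5 or your usual value. Unadjusted HEPES free acid sits at roughly pH 5 to 5.5, where the enzyme works poorly and NADPH degrades. Remake the buffer if necessary, and ask whoever made the shared bottle for the recipe, in case it also contained DTT or glycerol.

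Should both check out, try fresh ATP and NADPH one at a time, since unchanged stocks can still go off, and then check any cofactor recycling components. I'd hold off on purifying more enzyme, as three frozen preparations are unlikely to fail in the same week.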